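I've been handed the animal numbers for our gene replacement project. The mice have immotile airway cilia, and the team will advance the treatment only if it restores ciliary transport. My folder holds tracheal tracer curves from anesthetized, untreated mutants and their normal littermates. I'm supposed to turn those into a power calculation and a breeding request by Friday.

I should base the numbers on clearance measured just after euthanasia, with tracer deposited immediately and bodies horizontal at 37°C. Alive, these mutants may trail controls by only a fifth, because exhalation moves their mucus, leaving little room to detect rescue. I can't subtract that contribution, since it shrinks when cilia work. Without breathing, the deficit should approach 100%. My endpoint will be 100 × treated initial slope/normal initial slope. Labs disagree about this effect, so I'll request a pilot to confirm that untreated mutants stop clearing while littermates continue, and take my variance from it.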